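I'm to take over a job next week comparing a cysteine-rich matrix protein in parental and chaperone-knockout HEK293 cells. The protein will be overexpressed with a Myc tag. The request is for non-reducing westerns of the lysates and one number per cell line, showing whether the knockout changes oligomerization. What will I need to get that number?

My number will be oligomer/(monomer + dimer + oligomer). If both lines give nothing but oligomer, I'll get 1 twice and could miss a difference. That can happen with overexpressed, very cysteine-rich proteins. I don't know that it will in these cells, so I'll spend one blot finding out.

I'll halve each pellet and lyse without reductant, adding N-ethylmaleimide to one half to cap free thiols. After removing the excess, I'll set up 0 and 4% final β-mercaptoethanol aliquots and skip the boil. I need empty lanes between the two sets, and I mustn't trim off the wells.

If capping adds monomer, I'll keep it. If capped, untreated lanes show mixtures, those will do. Otherwise I'll try partial reduction, moving down from 4% if I get only monomer and up if I get only oligomer. No movement at all would make me suspect aggregation.

Above all, the lines need equal expression, loading, protein concentration, dose, time and temperature. I'll repeat with independent transfections and label any treated values "oligomer remaining after reduction."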